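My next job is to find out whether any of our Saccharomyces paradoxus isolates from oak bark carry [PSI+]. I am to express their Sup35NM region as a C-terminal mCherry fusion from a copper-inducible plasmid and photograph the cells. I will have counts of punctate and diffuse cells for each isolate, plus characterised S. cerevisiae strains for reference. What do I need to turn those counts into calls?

These images arise when newly made fusion protein collects in aggregates and stands out against the cytoplasm. A smooth cell could lack aggregates, or my reporter could be failing to show them.

In S. cerevisiae, overexpressed Sup35NM-mCherry usually does fail: [PSI+] cells look diffuse where the GFP version gives foci. It still enhances suppression and induces the prion, so functional tests wouldn't reassure me. That is known for a fusion with a Pro-Arg linker. My species differs, and my linker may too, so I need my own check.

First, I'll make Sup35NM-GFP my scoring reporter. If I need red, I'll use Sup35NM-TagRFP-T with a Leu-Asp linker, remembering that its GFP-like foci rest on images from one background. Both increase toxicity in [PSI+] cells.

Second, I'll induce known [PSI+] and [psi-][pin-] cells beside the isolates, matching construct and conditions. For CUP1, 50 µM copper sulfate works in S. cerevisiae. I want S. paradoxus controls if I can get them. Without a positive in that species, I'll mark negatives as provisional.

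Third, I'll compare the fractions of cells with foci. Any red construct must show them about as often as GFP in the positive and stay diffuse in the negative. If neither colour shows foci, I'll check the induction and whether my positive still has its prion.

Fourth, I'll include [psi-][PIN+] cells, because the GFP and TagRFP-T fusions can create [PSI+] there. Rings indicate new aggregation, but dots can be new as well.

Fifth, I'll confirm status in cells I haven't induced. Where I can provide a suitable nonsense marker, I'll test for loss of suppression after three passages on 4 mM guanidine hydrochloride.

I'll start on the GFP plasmid, and no isolate goes down as [psi-] on mCherry alone.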